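Spinning down culture fluid is meant to tell virologists how many non-infectious virus-like particles their cells have made. They simply measure the shell protein in the pellet. But a mutant can score well without making recognisable particles, probably because its protein leaves on bits of membrane that sink as well.

Sports scientists have a similar shortcut, in which any drink that doesn't reappear as urine counts as retained. Rich milk drinks can hold water in the bowel, to be lost in stool, and the calculation rewards them for it.

The mechanisms differ, but each number gathers up more than its name admits.

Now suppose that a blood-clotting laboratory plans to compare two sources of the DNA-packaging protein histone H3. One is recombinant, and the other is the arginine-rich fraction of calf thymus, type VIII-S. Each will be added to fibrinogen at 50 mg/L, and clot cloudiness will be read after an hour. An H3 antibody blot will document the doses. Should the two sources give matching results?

Here the catch-all number is the weight of thymus powder. Histones that purify alongside H3 add to it, as debris adds to the pellet and stool water to retention. Expect a weaker H3 band from the fraction. Any difference in cloudiness might be misread as natural H3 behaving unlike recombinant H3.

Only analysis can say how large the shortfall is. Mass spectrometry, so far from one laboratory, indicates that VIII-S is predominantly H4 and H2 variants, with H3 a small part. Its effects on cloudiness and fibre thickness are too inconsistent to identify it. The laboratory should rest its H3 claims on the recombinant protein, report the fraction by mass as mixed core histones, and check every lot by LC-MS/MS and a blot against purified standards.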